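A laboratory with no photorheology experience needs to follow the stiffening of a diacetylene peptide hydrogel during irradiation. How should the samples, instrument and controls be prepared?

Use an oscillatory rheometer with a quartz lower plate and a 254 nm source, and record the moduli before, during and after exposure. Check the whole light path first, because many curing accessories are built for 365 nm and transmit little at 254 nm. Measure irradiance at the sample position, starting around 1 to 5 mW/cm², and shield users from the beam.

Prepare one batch at about 1 wt%, protected from light. Choose its pH from the absorbance of irradiated aliquots, starting at 7 for acidic peptides and testing either side. Acidifying for a firmer gel can reduce polymerization, probably by altering the packing. If the best sample is liquid, it can be set in an inert matrix such as cross-linked PEG at that pH. Gel it on the plate if possible, using a 20 mm parallel plate and a 200 µm gap, which needs about 65 µL. Thin samples matter because the gel absorbs UV strongly. Hold at 25 °C with a solvent trap.

On a spare sample, find the linear strain range, typically including 0.1 to 0.5%. Then measure at 1 Hz until the storage modulus is steady, record five minutes of baseline, irradiate for five to ten minutes and follow for ten more. Run at least three fresh loadings.

The essential controls are an unirradiated gel for ageing and drying, and ideally an irradiated gel lacking the diacetylene for heating. Repeat at a second gap, since disagreement points to uneven curing or slip. Follow 640 and 540 nm absorbance on matched films, as color can develop with little stiffening.

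Without suitable optics, irradiate identical gels externally at graded doses and measure each separately.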